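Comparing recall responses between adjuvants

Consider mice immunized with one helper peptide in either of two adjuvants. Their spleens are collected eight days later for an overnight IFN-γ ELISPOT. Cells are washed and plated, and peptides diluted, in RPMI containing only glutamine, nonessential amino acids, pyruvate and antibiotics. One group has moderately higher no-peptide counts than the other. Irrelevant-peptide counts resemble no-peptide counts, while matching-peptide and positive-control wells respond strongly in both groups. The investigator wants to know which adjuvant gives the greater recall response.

Background confined to one group can arise when immunization primes cells that respond to an ingredient, possibly a protein, in proprietary medium. That possibility calls for testing the same cells alongside protein-free RPMI. Here, however, the entire assay already used protein-free RPMI, so no medium comparison is needed.

Proceed with the ordinary analysis. For each mouse, subtract mean no-peptide spots from mean matching-peptide spots, then compare adjuvants with the mouse as the experimental unit. Report background separately. Its elevation may reflect activation in vivo, although these counts alone cannot prove that.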